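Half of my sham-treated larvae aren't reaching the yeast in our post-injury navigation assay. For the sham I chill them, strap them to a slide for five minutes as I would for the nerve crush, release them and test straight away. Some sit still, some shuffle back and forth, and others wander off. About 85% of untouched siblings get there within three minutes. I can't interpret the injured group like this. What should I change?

Add a recovery period first. The likeliest problem is that you are testing larvae still affected by cold and restraint, which can leave them sluggish or make them reverse and turn instead of following an odour. Rest them for an hour on moist, yeast-free agar at assay temperature. Give injured and untouched animals the same wait, so that hunger is matched.

If that isn't enough, suspect the strap. Pressure or peeling off adhesive can damage the body wall, while five minutes with covered spiracles or a dry cuticle adds further stress. Use the lightest restraint that works, keep the animal damp with its posterior spiracles in air, and release any tape with water. The chill itself may also be too harsh, so use the shortest exposure that works at about 4°C, avoiding direct contact with ice.

You can separate these in an afternoon. Compare untouched, chill only, strap only and full sham, with about 20 larvae per group, testing separate batches immediately and after an hour. Whichever single treatment reproduces the failure is the one to soften or drop. If only the full sham fails, try using just one means of immobilisation. A deficit that persists suggests damage, so look for dark melanised spots or a dragging tail. Use feeding third instars throughout, assigned at random, because wanderers lose interest in food.

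If shams are still poor after gentler handling, operate on early third instars, return them to food and test the next day. Keep that interval fixed, since the injury response changes with time. I'd restart the crushes once shams come within about ten percentage points of untouched siblings on two separate days.

Film the assays and score time to start moving, speed and heading towards the yeast, as well as arrival. A nerve crush can slow crawling, and a three-minute cutoff alone would make a slow larva that steers perfectly look like one that can't navigate.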